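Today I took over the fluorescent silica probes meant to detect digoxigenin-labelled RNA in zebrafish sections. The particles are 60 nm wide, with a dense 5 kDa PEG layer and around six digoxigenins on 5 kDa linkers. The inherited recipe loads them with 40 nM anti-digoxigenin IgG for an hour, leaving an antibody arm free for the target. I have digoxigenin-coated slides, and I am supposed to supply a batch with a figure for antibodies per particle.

I am tempted to write six, but the linkers are no longer than the surrounding PEG, so the digoxigenin may be mostly hidden. That geometry can slow even streptavidin to 10²–10³ M⁻¹s⁻¹. Putting those constants into f = 1 − exp(−kCt), with 40 nM and 3,600 seconds, I get roughly 1–13% occupancy. Most probes could be empty however large the antibody excess, and sizing would not tell me.

My priority is therefore to order 3 kDa background PEG so that the linkers protrude. Failing that, I need micromolar antibody.

I am borrowing numbers from streptavidin on gold, so I must titrate. I will add particles slowly to stirred antibody at 40, 400 and 4,000 nM, wash, and equalise particle concentrations. Then I will measure initial capture on the slides, subtract a blocked control, and check that transport is not limiting.

The plateau for the new coating will be my reference. Assuming linear capture, mean loading m is at most 6 × (rate/reference rate), and exp(−m) estimates the empty share. A longer incubation will tell me whether unfilled sites are merely slow.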